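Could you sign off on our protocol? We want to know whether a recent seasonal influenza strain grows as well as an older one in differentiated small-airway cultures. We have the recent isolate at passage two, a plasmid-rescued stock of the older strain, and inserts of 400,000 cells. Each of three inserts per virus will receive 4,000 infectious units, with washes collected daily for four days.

The detail I'd stop at is that the two inocula were made in different ways. Standardising one property of two products leaves everything else to their manufacture, and replicates from the same tubes won't reveal it. Microbiologists see this with the milk protein lactoferrin: preparations that bind iron about equally can differ widely against yeasts, probably because of fragments present in some of them.

You have standardised infectious units, leaving defective particles uncounted. If the passaged stock has more, they could hold back its growth, and you would report that the recent strain is less fit when it isn't. That explanation is probable but unproven.

Your dose works out to an MOI of 0.01, which is not dependably low enough to remove stock effects. A twice-passaged isolate can lose to a rescued virus at 0.01 and 0.1 and still tie at 0.001. Before I sign, expand the plan to 400, 4,000 and 40,000 units per insert, keeping three inserts per condition in one batch. Write in 400 as the primary comparison, raising it about threefold for both viruses if any insert stays uninfected. Call the difference a strain effect if it persists across doses before the plateau, and a probable stock artifact if it emerges only at the higher ones.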